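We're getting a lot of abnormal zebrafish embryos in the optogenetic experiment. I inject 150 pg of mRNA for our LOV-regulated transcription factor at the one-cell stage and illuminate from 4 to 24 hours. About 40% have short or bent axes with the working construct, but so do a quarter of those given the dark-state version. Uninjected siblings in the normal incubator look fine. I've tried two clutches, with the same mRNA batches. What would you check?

I'd check the mRNA dose first. Defects in a quarter of the dark-state embryos suggest that much of the problem may be independent of switching, and 150 pg can be toxic for a transcription factor, particularly one with a strong activation domain such as VP16. Try 25, 50 and 100 pg, and use the lowest dose that gives good induction.

Next comes the illumination, which your controls don't yet test because the uninjected siblings sit in a different incubator. LEDs can warm a dish by several degrees, and your window covers gastrulation, when the axis is vulnerable. Measure the water temperature after a few hours of light and keep it near 28.5°C. If light is responsible, lower the intensity, use pulses, and leave methylene blue out of the medium.

The third candidate is the RNA preparation or the injection itself, since both clutches received the same batches. Check for a single clean band on a gel, remeasure the concentration, and repurify or remake it if in doubt. Calibrate the drop to about 1 nl in oil.

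One clutch can separate these. Split uninjected, GFP mRNA at 150 pg, dark-state and working-construct embryos between lit and foil-wrapped dishes in the same incubator, with 40 to 50 per group. Defects in lit uninjected embryos implicate light or heat. Defects with GFP in the dark point to injection or RNA load, while defects with only your constructs in the dark point to the protein or those batches. Remove unfertilised and damaged eggs before illumination, then score blind at 24 hours, counting deaths too. Handle the dark groups under red light.

If the dark-state embryos are worse in light while the GFP group is fine, check which mutation you have. AsLOV2 C450 mutants can still switch over many hours of light, and Q513L may be a better control. This varies between constructs and may not hold in fish, so compare target gene expression in lit and dark embryos before relying on either.

The gap between 40% and 25% could be a real effect of activation, but I wouldn't interpret it until the background is down. If it persists at a low dose, start illumination after gastrulation, at around 10 hours, if your biology allows. If every useful dose is toxic, move to a weaker activation domain.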